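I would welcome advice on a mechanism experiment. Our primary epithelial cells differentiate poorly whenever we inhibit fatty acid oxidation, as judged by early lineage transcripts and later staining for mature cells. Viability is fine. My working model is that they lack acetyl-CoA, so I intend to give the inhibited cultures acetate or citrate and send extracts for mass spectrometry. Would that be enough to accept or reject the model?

It would not be enough to reject it. Either supplement can shut down airway differentiation at 5 mM, even in pH-adjusted medium. One unproven explanation is that acetyl-CoA and its product malonyl-CoA restrain the very pathway you are inhibiting. Your extracts could show excellent replenishment while the supplement keeps the markers low. The evidence for this is limited, so find out how your cells respond.

Begin with four parallel conditions in three or more independent cultures: vehicle (V), inhibitor (I), supplement only (S) and both (B). Balance pH and sodium, and collect a day 0 baseline.

Look at S first, because it decides whether the rest can be interpreted. Taking mean log expression, you can expect a rescue of at most about (S − I)/(V − I). Compare your actual rescue, (B − I)/(V − I), with that limit. If the limit is around zero, report that the experiment could not answer the question.

If the supplement suppresses markers, work down through lower concentrations and redo the rescue at one the cells tolerate. Book the mass spectrometer only then. You may find no concentration that is both harmless and effective.

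Next, ask whether a shortage reproduces the defect while fat oxidation continues. From the onset of differentiation, give one set of wells 2 mM benzenetricarboxylate to inhibit SLC25A1, and another 60 µM SB204990 to inhibit ATP citrate lyase. These starting doses are not validated. Stain for mature cells at about day 10.

Blocking this route can reduce ciliation, although labs get conflicting answers for unknown reasons. ACSS2 can also refill the pool from acetate. If nothing happens, check that histone acetylation dropped, and try BMS-303141 or knockdown of either target.

A defect in otherwise healthy cells fits your model. Normal differentiation with proven depletion counts against a cytosolic shortage, and I would then examine protein glycosylation. The mitochondrial pool remains untested either way.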